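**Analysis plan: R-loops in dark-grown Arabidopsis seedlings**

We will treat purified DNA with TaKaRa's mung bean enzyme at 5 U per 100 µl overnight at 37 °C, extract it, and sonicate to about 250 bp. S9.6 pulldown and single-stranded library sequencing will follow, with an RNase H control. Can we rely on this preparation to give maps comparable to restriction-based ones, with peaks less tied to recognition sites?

Yes. In Arabidopsis seedling DNA, this preparation separates the strands clearly and closely reproduces restriction-based maps. Most peaks become shorter, and far fewer end at recognition sites. That expectation does not extend to S1 at the same dose, which agrees much less well, so no enzyme swap will be allowed.

Whether the nuclease or the shearing determines the new edges remains unsettled, and we will not interpret them as exact junctions. We will proceed with mung bean nuclease as specified and analyze RNase H-sensitive peaks as enriched regions on each strand.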